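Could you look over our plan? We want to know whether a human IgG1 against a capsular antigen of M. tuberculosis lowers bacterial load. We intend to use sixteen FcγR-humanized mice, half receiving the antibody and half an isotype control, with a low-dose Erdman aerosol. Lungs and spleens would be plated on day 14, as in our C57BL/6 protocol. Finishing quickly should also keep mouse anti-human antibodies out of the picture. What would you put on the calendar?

I would put the harvest at about day 21. Your mice share the C57BL/6 background, but their early lung counts differ. Left untreated, they carry fewer colony-forming units (CFU) than wild-type mice at two weeks, and they have caught up by four. Your isotype group sets the level from which any reduction is measured, so a low count there can leave a good antibody little room to show itself. Day 14 isn't proven to fail, but three weeks is known to work.

1. Randomize the sixteen mice into two groups of eight, balanced for sex and age.
2. On day −1, give each mouse 50 μg of its assigned antibody intraperitoneally.
3. On day 0, expose both groups in one run to about 18 CFU of Erdman. Don't raise the dose to lift the counts, because protection may not carry over to a larger challenge.
4. On day 10, repeat the injection.
5. At about day 21, plate serial dilutions of the lung homogenates.
6. Compare log10 lung CFU between the groups. A strongly protective antibody can give roughly a tenfold drop, although some antibodies give none.
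7. Treat spleens as secondary. Some may have no detectable bacteria, and a lack of spleen protection doesn't undermine a lung result.

You needn't hurry on account of anti-human antibodies. Even with 200 μg of polyclonal human IgG every week, those titers take four to five weeks to roughly double, and you will have finished before then.

Should the facility require two weeks, first put seven or eight untreated humanized mice and as many matched wild-type mice, ideally co-housed, through one exposure at your planned dose. Their day 14 lungs will show whether the humanized counts are high and tight enough for your expected effect. Without those counts in hand, book day 21.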